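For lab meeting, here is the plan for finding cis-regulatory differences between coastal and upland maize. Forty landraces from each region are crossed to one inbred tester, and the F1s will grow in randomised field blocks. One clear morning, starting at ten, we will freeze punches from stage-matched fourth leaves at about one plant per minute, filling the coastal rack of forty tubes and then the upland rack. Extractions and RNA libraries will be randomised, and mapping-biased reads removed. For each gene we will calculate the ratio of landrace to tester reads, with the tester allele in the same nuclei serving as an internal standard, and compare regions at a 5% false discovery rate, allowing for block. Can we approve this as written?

I like the internal standard, since both alleles share nuclei, transcription factors and handling. Field position is randomised, leaf stage is matched, and library batches and mapping bias are dealt with. What remains aligned with region is collection order. Coastal plants are frozen from ten until about 10:40, and upland plants from then until 11:20.

My first instinct is that forty minutes cancels in the ratio. But that requires both alleles to change by the same proportion over the morning, and nobody has measured that. What if they don't? Cis-regulatory variants alter how a gene responds to signals, as well as its average level. On a clear morning, light, leaf temperature and water demand are rising, while the clock is moving many transcripts quickly. If the tester allele responds earlier or more strongly than the landrace allele, their ratio drifts within a single plant.

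Would that average out over forty landraces? It might if each had its own random difference from the tester. But the tester is common to every cross, so wherever it carries an unusual response allele, nearly all the F1s drift the same way. Coastal and upland alleles could be functionally identical and still give different ratios because I sampled them at different times. The false discovery rate would not protect me from a systematic shift, and the block term would not remove it. Nor could I adjust convincingly for time afterwards, because the regions never overlap.

I expect the ratio to be stable for most genes over so short an interval. Still, I am testing thousands, and a small responsive minority could make up a fair share of my hits. They would tend to involve light, heat and water stress, exactly what I would be tempted to call upland adaptation. I cannot say how large that risk is, but I am confident that it is worth removing when doing so is nearly free.

I will approve with the harvest order changed: work block by block, sampling coastal and upland plants in pairs, with the order within each pair randomised.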